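A whole session of reaching movements can make someone seem slow to correct errors. Yet the early trials mostly reflect learning the task, and their large misses drag the estimate down. Fitting only the settled trials gives a higher rate.

Similarly, a visual neuron mapped with flickering bars may give no hint that its inputs survey patches of different sizes. Each bar excites many inputs together. In both cases, adding unlike parts conceals what distinguishes one of them.

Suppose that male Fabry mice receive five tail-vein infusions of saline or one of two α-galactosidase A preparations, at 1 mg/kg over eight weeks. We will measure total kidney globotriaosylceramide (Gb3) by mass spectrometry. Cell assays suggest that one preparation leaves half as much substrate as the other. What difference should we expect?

This readout is also a mixture, and any unresponsive portion will dilute a change in the rest.

| Pooled measure | Wanted | Obscured by |
|---|---|---|
| Session | Settled trials | Learning trials |
| Neuron's map | One input's shape | Overlapping inputs |
| Kidney Gb3 | Non-hydroxylated species | Hydroxylated species |

Expect a misleading near tie. If half the lipid resists, leaving 10% or 20% of the remainder gives totals of 55% and 60%.

Which species resist is a fact about this tissue: the enzyme lowers non-hydroxylated Gb3 but barely changes forms with one or two extra ceramide hydroxyls. Measure all three classes, compare preparations on the non-hydroxylated sum, and report the other two separately as percentages of saline controls.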